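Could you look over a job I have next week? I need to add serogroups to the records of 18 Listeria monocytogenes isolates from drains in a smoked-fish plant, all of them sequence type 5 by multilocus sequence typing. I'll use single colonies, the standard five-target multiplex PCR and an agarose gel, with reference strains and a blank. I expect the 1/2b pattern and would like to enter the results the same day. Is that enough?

Yes, that is enough. A 1/2b profile needs confirmation when nothing else identifies the strain, because serotype 4b strains of sequence type (ST) 782 and certain 1/2a strains give the same bands. Your isolates are already placed in ST5, an established 1/2b clone, by a method that doesn't use the PCR markers. That is the independent support the profile needs.

Go ahead as you planned:

1. Prepare template from a single colony of each isolate.
2. Run the multiplex with known 1/2a, 1/2b and 4b strains and your no-template blank.
3. Check that the references give their expected patterns and the blank is empty. Repeat the run if they fail.
4. Read the lanes with the usual key, in which prs plus LMOf2365_2059 alone is the 1/2b profile.
5. Record the profile and the sequence type next to each isolate's name.

There is no reason to buy antisera or commission genome sequencing for this job. Enter each isolate showing the expected pattern as 1/2b that same day.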